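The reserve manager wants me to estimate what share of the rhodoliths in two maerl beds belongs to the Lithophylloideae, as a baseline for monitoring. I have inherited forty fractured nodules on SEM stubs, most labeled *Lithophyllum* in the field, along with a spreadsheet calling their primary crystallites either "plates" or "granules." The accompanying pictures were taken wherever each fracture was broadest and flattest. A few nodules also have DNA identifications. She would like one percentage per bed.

Those percentages depend on which tissue was photographed. Broad, flat areas are probably perithallus, where *Lithophyllum* can look granular despite having good rhomboids in its hypothallus. Simply tallying the spreadsheet could undercount the subfamily.

So the stubs go back in. Many nodules will have lost their original base, in which case I will hunt for buried conceptacles and use the flat-lying cells over the roof, near the pore. At the junctions between those filaments, I need face-on views of the outermost wall in several cells, looking for thin rhomboids around 0.3–0.4 µm across. Neither radial rods nor the lumen's grainy coating count as primary crystallites.

Hypothallial plates will replace an earlier "granules" entry and, with radial secondary rods, support Lithophylloideae. Lacking hypothallus, I will try epithallial and meristem side walls, leaving grain-only nodules undetermined. Each bed's percentage will come with its undetermined share and the tissues used.

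The evidence is slim, other labs' findings are mixed, and other clades might have such plates too. I will check the DNA-identified nodules first and call the totals provisional.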